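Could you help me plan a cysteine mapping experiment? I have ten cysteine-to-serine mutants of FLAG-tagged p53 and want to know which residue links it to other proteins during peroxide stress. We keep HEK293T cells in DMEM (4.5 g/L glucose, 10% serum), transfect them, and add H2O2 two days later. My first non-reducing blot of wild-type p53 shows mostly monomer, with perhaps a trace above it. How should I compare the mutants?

Change the growth medium before testing any mutants. You will identify the cysteine by the loss of a band, so wild type must give a clear one. At 4.5 g/L glucose, expect almost no p53 complexes from an H2O2 bolus, whereas low-glucose culture can bring them up to about the level diamide gives. Glucose probably supplies the NADPH that lets thioredoxin and glutathione undo the bonds. Moving the cells into PBS just for treatment will not recover them.

1. Grow the cells in DMEM containing 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine, and use low-glucose medium for treatment too. The adaptation time is unsettled, so try overnight and several days.
2. Keep wild-type cultures in your old medium alongside, with untreated dishes in both to catch oxidation from glucose limitation itself. This check matters because the evidence is limited to tagged, overexpressed p53 in this line, and the mechanism is untested.
3. Titrate H2O2 and harvest early. Include about 200 µM diamide as a positive control. Its complexes peak near 15 minutes and are mostly gone within an hour.
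4. Before lysis, block thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. Lyse with 100 mM iodoacetamide present.
5. Immunoprecipitate p53, since the oxidized fraction may be small, and blot with and without reductant. Count only discrete upper bands that collapse to monomer.
6. If only diamide works, check peroxide exposure by blotting for phosphorylated CHK2. Then try glucose oxidase, expecting a weaker signal than diamide's, or auranofin, expecting a different band pattern.
7. Once wild type responds reliably, run the mutants beside it under identical low-glucose conditions, comparing each upper band relative to total recovered p53. Report the glucose concentration with your map.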